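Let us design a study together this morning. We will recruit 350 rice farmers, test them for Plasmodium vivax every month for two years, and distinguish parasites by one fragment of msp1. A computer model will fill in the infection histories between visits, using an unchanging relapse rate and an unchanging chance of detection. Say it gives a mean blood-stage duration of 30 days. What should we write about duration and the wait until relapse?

Write nothing until the model has sat an exam to which you hold the answers. Given simulated vivax cohorts typed at one locus, it consistently makes both times too short.

So create a few cohorts in which infections truly average 30 days, and a few in which they average about 90. Keep our monthly visits, detectability and fitted duration shape. Refit with the same priors, and mark both times against the truth. If both scenarios pass, report as usual. If they miss widely in both directions, say the quantity is poorly identified. If they come back low, our estimates are probable lower bounds, and even the tops of their credible intervals may be far too low.

Yes, at the back? "Do we know what makes it come out short?"

Not for certain. Probably it chops one long infection into several brief ones, linked by supposed relapses of the same genotype. Whether the blame belongs to the single marker, the likelihood or the sampler remains open. The exam works whichever it is, so run it before you quote 30 days.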